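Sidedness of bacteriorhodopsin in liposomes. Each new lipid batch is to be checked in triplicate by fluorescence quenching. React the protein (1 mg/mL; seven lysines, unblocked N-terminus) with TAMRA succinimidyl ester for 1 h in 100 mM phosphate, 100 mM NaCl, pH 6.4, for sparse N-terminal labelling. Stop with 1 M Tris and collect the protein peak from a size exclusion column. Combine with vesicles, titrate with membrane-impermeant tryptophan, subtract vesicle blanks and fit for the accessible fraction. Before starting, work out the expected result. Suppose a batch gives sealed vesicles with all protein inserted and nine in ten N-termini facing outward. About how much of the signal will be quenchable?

Let's start with where the dye lands, because quenching reports the dye's side of the membrane. The ester can also attack lysines, and most of bacteriorhodopsin's lie on the cytoplasmic side, opposite the N-terminus. Heavy lysine labelling would therefore scramble our reading.

Only unprotonated amines react, though. At pH 6.4, an N-terminus with a pKa near 7.7 is roughly 5% unprotonated, against about 0.01% for a lysine. One lysine is tied up with retinal, so we have about a hundredfold advantage over the other six combined. Lysine is intrinsically the better nucleophile, which gives some of that back, but we would still expect roughly nine tenths or more of the label on the free N-terminus.

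How much could the remainder matter? If a tenth of the dye sat on the opposite face, we would get 0.9 × 0.9 + 0.1 × 0.1, or 82%. To erase the outward bias, half would have to sit there, which is implausible with sparse labelling at this pH.

With the vesicles sealed and all the protein inserted, tryptophan reaches only outward-facing dye. We should expect the fit to give about 90% quenchable signal, perhaps a few points less from stray lysine labelling.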